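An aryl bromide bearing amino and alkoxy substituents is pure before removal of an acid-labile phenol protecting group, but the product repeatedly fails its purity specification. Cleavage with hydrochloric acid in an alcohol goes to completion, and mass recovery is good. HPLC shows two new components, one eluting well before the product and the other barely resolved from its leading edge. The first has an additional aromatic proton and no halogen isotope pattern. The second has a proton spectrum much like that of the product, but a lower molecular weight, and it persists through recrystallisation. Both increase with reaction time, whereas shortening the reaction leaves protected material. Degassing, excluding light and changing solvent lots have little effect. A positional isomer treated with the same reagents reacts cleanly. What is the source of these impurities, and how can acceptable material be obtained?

Both impurities most likely come from acid attacking the electron-rich ring at the carbon bearing bromine. Protonation there lets chloride carry bromine away, giving the early desbromo compound and a chlorinating mixture. Chlorination then gives the chloro analogue, which cocrystallises with the product. The isomer presumably survives because its donor groups activate that carbon less.

Confirm by LC-MS: the early peak should be 78 mass units lighter, and the close peak 44 lighter, with a 3:1 chlorine pattern.

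- First, switch to HBr, so that any halogen released is bromine and can regenerate product. For a MOM ether, slowly add about 4 equivalents of acetyl bromide to the substrate in dry methanol (0.1 M) at −60 °C. Stir for 30 minutes, then about 12 hours at room temperature, and evaporate to the hydrobromide. Establish its stoichiometry by halide analysis.

- This may not suit every substrate or protecting group, so test it on a small scale, watching by HPLC for debromination and bromine migration.

- Sulfuric, methanesulfonic or tosic acid (2 to 3 equivalents, 0 °C to room temperature) or TFA in dichloromethane are fallbacks, quenched promptly. Some desbromo compound may still form, but it should be easier to remove. If it remains excessive, use a silyl protecting group removed by fluoride, keep the amine acylated during cleavage, or brominate later.

Avoid chloride in starting salts and any subsequent salt formation, and omit electron-rich scavengers, which could capture bromine. Existing batches will probably need preparative reverse-phase HPLC, so remaking them from the pure precursor is usually easier.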